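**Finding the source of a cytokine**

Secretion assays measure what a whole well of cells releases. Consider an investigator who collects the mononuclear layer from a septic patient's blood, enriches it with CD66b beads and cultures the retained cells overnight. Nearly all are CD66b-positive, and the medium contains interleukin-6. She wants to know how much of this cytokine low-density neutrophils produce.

She must first stain the product for CD14 and plot it against CD66b, including monocytes in her live singlet gate. During sepsis, these beads can retain monocytic cells (CD66b-low CD14⁺CD15⁻) as well as granulocytes (CD66b-high CD14⁻CD15⁺). A purity check counts them together, although the monocytic cells could supply much of the cytokine. How often this happens is poorly established, so each donor needs checking. To attribute secretion to granulocytes, she should culture sorted CD66b-high CD14⁻ cells, or remove CD14⁺ cells before enrichment and confirm that they are gone.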